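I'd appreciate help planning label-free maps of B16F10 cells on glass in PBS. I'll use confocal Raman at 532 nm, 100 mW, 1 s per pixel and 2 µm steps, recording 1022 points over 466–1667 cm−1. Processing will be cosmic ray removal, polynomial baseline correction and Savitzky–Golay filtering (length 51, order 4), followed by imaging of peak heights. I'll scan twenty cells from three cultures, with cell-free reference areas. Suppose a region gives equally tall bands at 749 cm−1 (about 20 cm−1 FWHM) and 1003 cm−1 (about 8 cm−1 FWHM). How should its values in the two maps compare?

Your points are about 1.18 cm−1 apart, so the 51-point filter spans roughly 60 cm−1. A fourth-order polynomial over that window can follow a 20 cm−1 band reasonably well, but it cannot follow an 8 cm−1 band, which is only about seven points wide. As rough estimates, depending on line shape, the 749 cm−1 band will keep 80–90% of its height and the 1003 cm−1 band only 40–50%.

This loss is systematic, so averaging twenty cells will not remove it, and the cell-free areas cannot correct it. Each map can still show where its band is strong, but comparisons between the maps will be distorted. To preserve heights, shorten the window to about 9–11 points, or fit the peaks in the unsmoothed spectra.

With the processing as planned, that region will appear only about half as intense in the 1003 cm−1 map as in the 749 cm−1 map, even though the original bands are equally tall.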